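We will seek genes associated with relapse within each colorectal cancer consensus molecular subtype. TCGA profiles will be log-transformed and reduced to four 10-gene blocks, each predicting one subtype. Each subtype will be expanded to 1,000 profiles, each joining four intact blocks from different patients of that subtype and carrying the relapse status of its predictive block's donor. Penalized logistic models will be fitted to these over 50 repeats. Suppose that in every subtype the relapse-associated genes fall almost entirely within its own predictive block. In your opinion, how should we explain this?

I start with what the models can respond to, which is any relationship between a gene's value and the relapse label in the assembled profiles. One block in each profile comes from the patient who supplied that label. The other three come from different patients, whose expression has no connection to that outcome. Even a gene that predicted relapse perfectly in real patients would lose its association if it sat in one of those three blocks. Keeping blocks intact preserves correlations among their genes, but only the predictive block keeps its link to relapse.

What would I see if no gene had anything to do with relapse? Each subtype has at most a couple of hundred real patients, and far fewer relapses, so some genes will differ between outcome groups by chance. Expanding to 1,000 profiles copies those differences, with their labels, several times over, and the model treats the copies as fresh evidence. Chance associations in the other blocks are scrambled and mostly penalized away. I would therefore expect the same concentration in the predictive block, and 50 repeats drawn from the same patients would make it look stable.

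Could subtype-defining genes also drive relapse? They could, but this procedure yields the pattern either way, so seeing it adds no support to that idea.

I would explain the result as an artefact of how the labels were assigned. To demonstrate this, I would take the label from another block's donor, which should move the selected genes into that block. I would also permute relapse among the original patients before expansion, which should leave the concentration largely in place. To find real associations, I would fit all 40 genes in intact patient profiles within each subtype, preferably by penalized Cox regression with patient-level validation, and confirm candidates in an independent cohort.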